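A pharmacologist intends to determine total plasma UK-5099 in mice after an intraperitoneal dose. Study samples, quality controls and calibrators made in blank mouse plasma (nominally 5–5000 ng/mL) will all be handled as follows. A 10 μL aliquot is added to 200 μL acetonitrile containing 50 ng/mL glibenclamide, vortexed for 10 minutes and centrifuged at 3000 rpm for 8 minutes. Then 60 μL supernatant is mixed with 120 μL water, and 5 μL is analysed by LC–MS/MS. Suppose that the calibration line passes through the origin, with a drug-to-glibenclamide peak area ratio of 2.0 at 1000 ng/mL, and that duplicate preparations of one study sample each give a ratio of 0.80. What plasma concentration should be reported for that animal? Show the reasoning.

A calibration line through the origin makes the area ratio proportional to plasma concentration. Its slope is 2.0 divided by 1000 ng/mL, or 0.002 per ng/mL, so a ratio of 0.80 corresponds to 400 ng/mL, well within the calibrated range.

The preparation dilutes plasma 21-fold at precipitation and threefold on adding water, or 63-fold overall, leaving about 6.3 ng/mL in the vial at full recovery. However, the calibrators are labelled by their concentration in plasma and undergo the same dilution with the same amount of glibenclamide. The dilution is already contained in the slope, and multiplying by 63 would count it twice.

One possible concern is that protein-bound UK-5099 could be discarded with the pellet, a loss that glibenclamide added in the solvent would not necessarily track. Twenty volumes of acetonitrile and ten minutes of vortexing should denature the binding proteins and release reversibly bound drug into a solvent that readily dissolves this small amount. More importantly, any fractional loss shared by samples and calibrators cancels. If both gave 80% recovery, the calculated concentration would be unchanged. An underestimate of 20% would require recovery from the dosed animal's plasma to be a fifth lower than from spiked mouse plasma. Although UK-5099 can add to thiols through its activated double bond, that chemistry is reversible and the same plasma proteins are present in both, so such a difference is unlikely. The agreeing duplicates show repeatability, while the matched calibration is what accounts for recovery.

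Provided the quality controls meet their acceptance limits, the total plasma UK-5099 concentration to report is (0.80 ÷ 2.0) × 1000 = 400 ng/mL, with no further correction for dilution or recovery.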